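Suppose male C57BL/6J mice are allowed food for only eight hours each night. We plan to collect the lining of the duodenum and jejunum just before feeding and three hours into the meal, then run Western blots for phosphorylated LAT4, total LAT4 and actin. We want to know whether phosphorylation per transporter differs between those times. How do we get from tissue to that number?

LAT4 is fragile, and both of its bands depend on its surviving collection. Each full-length signal is proportional to the material loaded, the abundance of that form, and the fraction left intact. Dividing by actin corrects for loading. Dividing again by total transporter corrects for abundance:

Relative phosphorylation = (phosphorylated LAT4/actin)/(total LAT4/actin).

Survival cancels only on the assumption that both forms survive equally, and no division can recover a missing band. The usual scraped mucosa can be too degraded to supply these numbers. Washed, EDTA-released villi give quantifiable blots. This step rests on bench experience with preparations that differ in several ways, so scraping itself may not be responsible.

The calculation therefore calls for the following preparation.

1. Slit the intestine lengthwise at room temperature and ease away contents and mucus, leaving the mucosa attached. Afterwards, stay at 0–4°C and use calcium- and magnesium-free PBS. Include protease and phosphatase inhibitors at collection and lysis.
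2. Give 1–2 cm pieces three washes in 20 mL PBS, shaking hard for 10 seconds each.
3. Rotate slowly in PBS with 2 mM EDTA for 30 minutes and discard the liquid.
4. Add 20 mL PBS, invert gently five times and collect the supernatant. Repeat with 15 vigorous inversions, and keep the fractions containing villi.
5. Spin at 1,500 rpm for five minutes, resuspend in PBS, and spin at 1,000 rpm for three.
6. Sonicate for two five-second bursts in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Clear for 15 minutes at 2,000 × g, then spin the supernatant for an hour at about 100,000 × g.
8. Take up the membranes in 30 µL of that buffer, snap-freeze and keep at −80°C.
9. Load 15 µg protein after 20 minutes in reducing Laemmli buffer at room temperature, with knockout tissue to confirm antibody specificity.

Compare the two feeding times using ratios from these villus membranes.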